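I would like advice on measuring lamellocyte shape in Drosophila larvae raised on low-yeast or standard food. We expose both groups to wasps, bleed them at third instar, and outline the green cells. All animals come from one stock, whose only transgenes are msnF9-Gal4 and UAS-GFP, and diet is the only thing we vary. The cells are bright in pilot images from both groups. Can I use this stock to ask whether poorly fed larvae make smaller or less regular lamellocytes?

Yes, keep your stock. A driver that starts during differentiation becomes a concern in RNAi experiments, where protein made earlier may outlast the roughly two days needed to form a lamellocyte. That is when the earlier Tep4-Gal4 is worth using. Your flies carry no hairpin, and the driver only has to label the finished cell, which it already does well.

1. Set up several independent vials per diet, matching larval density and wasp exposure.
2. Collect infested third instars by developmental stage, since poor food slows growth. Leave out prepupae, which have larger, longer lamellocytes.
3. Give the bled cells an hour on glass coated with 0.5 mg/ml concanavalin A, then fix them.
4. Confirm identity with anti-Atilla and draw outlines from a phalloidin stain, so that GFP brightness cannot shift the boundaries.
5. Record area and circularity (4π × area / perimeter²) from coded images, and compare diets with vials as the replicates.

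A fall in area would indicate smaller spread cells, while a fall in circularity would indicate more elongated or ragged ones.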